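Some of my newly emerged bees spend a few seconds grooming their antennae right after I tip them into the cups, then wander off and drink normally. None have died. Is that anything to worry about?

No, that's normal. Bees clean their antennae after being handled or landing on a new surface, and yours are walking and drinking as they should, so carry on as you are.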